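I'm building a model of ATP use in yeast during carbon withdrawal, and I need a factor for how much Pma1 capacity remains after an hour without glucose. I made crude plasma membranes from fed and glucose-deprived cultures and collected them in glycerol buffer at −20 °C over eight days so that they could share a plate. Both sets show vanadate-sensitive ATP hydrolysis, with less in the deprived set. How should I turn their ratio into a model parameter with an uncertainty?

Remeasure before fitting, because your numerator may contain no detectable Pma1. Expect glucose withdrawal to leave about a fifth of the activity. Freezer storage roughly halves even fed activity, glycerol notwithstanding, and can push the starved remainder into the noise. Oligomycin-sensitive ATPases that vanadate also inhibit can then supply the whole signal, giving you a plausible ratio that describes the wrong enzymes.

Prepare fed and deprived membranes side by side, and assay each pair the day you make it. Give each sample uninhibited wells, wells with 400 µM vanadate and wells with 40 µM oligomycin. Provided your strain has no oligomycin-resistant transporter variant, Pma1 activity is the drop caused by vanadate minus the drop caused by oligomycin. With 10 µg for 60 minutes at 30 °C, fresh starved Pma1 may release only around 10 nmol phosphate, so include several standards below that.

Use the corrected deprived-to-fed ratio as your parameter, taking its uncertainty from independent culture pairs. Treat a numerator within replicate scatter as an upper bound. These rough losses may differ with strain and assay pH, so fit your own fresh values.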